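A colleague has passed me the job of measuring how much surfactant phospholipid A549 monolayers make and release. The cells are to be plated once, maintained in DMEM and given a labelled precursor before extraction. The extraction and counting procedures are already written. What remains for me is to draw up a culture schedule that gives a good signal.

My biggest decision is the age at harvest. Waiting for differentiation sounds sensible, but halted proliferation, stored lipid and resurgent surfactant protein A coincide with metabolic decline and dying cells, however faithfully I feed them.

I should seed sparsely, label for 48 hours ending on day 7, and express released lipid per unit cell protein, which tops out about then. If phosphatidylglycerol is the priority, I will finish on day 4, as its production slides towards zero by day 25. Evidence for the best day is limited, so I will check days 4, 7 and 10.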